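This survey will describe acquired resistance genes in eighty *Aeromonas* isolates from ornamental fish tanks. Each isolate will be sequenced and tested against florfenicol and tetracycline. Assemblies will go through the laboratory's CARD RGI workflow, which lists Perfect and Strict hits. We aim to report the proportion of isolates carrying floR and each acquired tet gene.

Negative calls will be verified before proportions are calculated. RGI's cutoffs can exclude very close matches: its 2023–2024 online version assigns a full-length, 99%-identical floR variant of *Flavobacterium psychrophilum* to Loose for a bitscore shortfall of about 1%. Without nudging to Strict, a list like ours leaves that gene out. We will work on the assumption that *Aeromonas* variants could be lost too, and drop it for any variant that our unchanged workflow recovers from a known carrier.

Where a carrier is missed or unavailable, we will run `rgi main --include_loose`. Initial filters, open to adjustment, will be protein identity of 80% or more and length within 80–120% of the reference. We will confirm that alignments extend across most of the reference and record each bitscore next to its cutoff. ResFinder, with imperfect matches allowed, will supply a second call. Both calls will be compared with the susceptibility results, because detection alone does not establish activity.

For these targets, an isolate will count as negative only when neither search yields a credible match.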